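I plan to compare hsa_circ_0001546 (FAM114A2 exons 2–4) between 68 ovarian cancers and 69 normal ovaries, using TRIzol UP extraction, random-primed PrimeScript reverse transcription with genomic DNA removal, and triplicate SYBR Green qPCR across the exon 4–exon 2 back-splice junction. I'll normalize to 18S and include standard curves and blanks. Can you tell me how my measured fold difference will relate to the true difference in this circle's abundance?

Random primers copy circular RNA without needing a poly(A) tail, and primers across the exon 4–exon 2 junction amplify an arrangement that ordinary linear FAM114A2 mRNA lacks. Your signal should therefore be proportional to the amount of circle, even without RNase R treatment.

Reverse transcriptase can travel around a small circle more than once, producing several junction copies from one molecule. That could inflate an absolute copy number, but to distort a fold difference it would have to happen more in one group. You are copying the same circle with the same enzyme and conditions, so the factor should cancel in the ratio.

Your measured fold difference should therefore match the true difference between these tissues, relative to 18S, in both direction and approximate size. A true fourfold decrease, for example, would raise the tumors' ΔCt by about two cycles at near 100% efficiency. Use your standard curves to correct for efficiency, dilute the cDNA to keep 18S in range, and compare groups on ΔCt values before converting to a fold change with its confidence interval.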